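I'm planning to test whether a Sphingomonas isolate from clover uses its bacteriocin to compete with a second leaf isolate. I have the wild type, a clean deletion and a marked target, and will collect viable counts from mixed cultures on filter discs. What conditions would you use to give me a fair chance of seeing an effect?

Most people would start with plain co-culture and add mitomycin C if nothing happened. Both can miss real competition. In one Pseudomonas syringae pair, mitomycin C raises syringacin M transcripts yet can leave suppression undetected, whereas drying and regrowth reveals it. Whether Sphingomonas behaves that way needs checking, so run a dried set beside your usual treatment.

Mix the target 1:1 with wild type and, separately, with the deletion. Borrow the Pseudomonas timings as a starting point: grow the discs for 16 hours, dry them off the agar for 4 hours at room temperature and 32.5% humidity over saturated MgCl₂, then move all discs to fresh plates until hour 48. Count both partners. Because drying is itself lethal, verify that wild type and deletion rebound similarly and compare target numbers between mixtures treated alike.

This tells you whether drying helps, without telling you why. Should everything be negative, test the target's sensitivity and look for protein in cells and cell-free washes. Otherwise, use an undried treatment if it works, and adopt drying and regrowth if suppression requires it.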